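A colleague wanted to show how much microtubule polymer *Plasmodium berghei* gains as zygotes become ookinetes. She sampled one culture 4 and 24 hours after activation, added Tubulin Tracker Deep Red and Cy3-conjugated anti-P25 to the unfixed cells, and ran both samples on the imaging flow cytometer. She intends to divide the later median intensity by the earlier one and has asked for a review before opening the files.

That ratio will probably point the wrong way. The dye enters 4-hour zygotes and marks a focus, but intact 24-hour ookinetes stay almost dark despite their roughly 60 subpellicular microtubules, apparently because it cannot get in.

She should repeat the late sample with partial permeabilization. The buffer is PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Ookinetes get 2 minutes in this buffer with 250 µg/mL lysophosphatidylcholine, a wash, and then 45 minutes at room temperature with 1:2000 dye and anti-P25. The early sample can be stained as before.

Even then, only some ookinetes will label. She should gate on P25 and shape, report the labeled fraction, and describe the change from a focus to a peripheral array. The ratio should be dropped, because brightness depends on access as well as polymer.

The evidence is qualitative and laboratories have had mixed results, so she should keep an untreated 24-hour aliquot and check that treatment reveals peripheral staining that it lacks.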